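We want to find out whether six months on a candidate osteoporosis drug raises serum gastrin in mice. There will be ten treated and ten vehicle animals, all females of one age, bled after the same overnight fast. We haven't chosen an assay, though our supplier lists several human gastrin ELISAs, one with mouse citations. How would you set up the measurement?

Most people would worry about recent meals, but your equal fast covers that. I'd look harder at borrowing a detector built for another species. Recognition depends on a small feature of the target, and versions lacking it go uncounted. In arterial plaques, for instance, the Mac-2 stain is used to count all macrophages but finds only those carrying galectin-3, which can conceal a real treatment effect.

Your uncounted version could be mouse gastrin, in which case a drug that raises it would be wrongly cleared. At least one human ELISA published for mice misses even established hypergastrinaemia, though whether through poor recognition, low sensitivity or serum background is unsettled.

Prefer an assay shown to detect raised gastrin in mice. If you buy a human kit, run spikes and dilutions, but also test about four mice known to have high gastrin, such as mutants unable to secrete acid, against four matched normals. Dilute the high sera into the normal range to see whether modest differences register, and reserve unthawed study aliquots at −80 °C. If the control groups don't separate by about the expected amount, move to a mouse-validated radioimmunoassay before saying the drug has no effect.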